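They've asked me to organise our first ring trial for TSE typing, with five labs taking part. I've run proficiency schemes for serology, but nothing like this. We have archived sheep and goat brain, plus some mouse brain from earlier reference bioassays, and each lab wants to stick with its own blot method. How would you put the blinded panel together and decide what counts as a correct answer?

I'd send about ten coded samples and score the final classification, letting each lab use its own method. Band sizes and antibody ratios vary between methods, so collect them only as supporting evidence.

A workable panel is three classical scrapie samples covering both species, two BSE, one atypical scrapie, two negatives, a blind duplicate and a diluted positive. Use sheep and goat material with independently established types. Mouse passage can change the profile, and anti-mouse secondaries can detect tissue immunoglobulin, so keep mouse brain as an unscored extra. Blot each mouse brain before including it, since in some lines BSE can give a scrapie-like 21 kDa band and scrapie a BSE-like 19 kDa band. If you lack small ruminant BSE, ask the reference laboratory for it or use bovine BSE.

Ask what tissue amount and format each method needs, then prepare one batch per sample without detergent. Unlike serum, brain is patchy, so homogenise thoroughly, test several aliquots and freeze spare sets at minus 80°C. Code each lab's set differently, and check permits before shipping on dry ice.

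Fix the answer key beforehand from provenance and reference testing, since five labs are too few for consensus. Allow classical scrapie, atypical scrapie, BSE not excluded, negative and inconclusive. Calling BSE scrapie or negative is a critical failure, whereas referring a weak or CH1641-like sample is acceptable. Request raw images too, and if several labs miss one sample, retest your spare before scoring it.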